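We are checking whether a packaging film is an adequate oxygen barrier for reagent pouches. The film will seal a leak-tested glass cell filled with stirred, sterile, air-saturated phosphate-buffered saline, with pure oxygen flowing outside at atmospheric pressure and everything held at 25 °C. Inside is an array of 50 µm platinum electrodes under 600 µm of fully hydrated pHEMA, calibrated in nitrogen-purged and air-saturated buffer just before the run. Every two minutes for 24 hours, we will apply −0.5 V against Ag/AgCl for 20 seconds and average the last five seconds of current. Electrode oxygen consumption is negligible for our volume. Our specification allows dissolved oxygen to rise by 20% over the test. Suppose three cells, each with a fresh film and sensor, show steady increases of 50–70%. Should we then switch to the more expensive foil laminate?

Pure oxygen outside could eventually raise the dissolved level almost fivefold, so a steady 50–70% climb is believable for a poor film. Leak testing, sterility and constant temperature remove several other explanations. The gel should delay the response by tens of minutes to a few hours, which would make you slightly underestimate a rise. But your calibration comes only at the start, so does the same current still mean the same oxygen after 720 pulses?

Although the electrodes barely affect the whole cell, they do affect the gel touching them. Each oxygen molecule fully reduced yields four hydroxide ions, so air-saturated buffer, at about 0.25 mM oxygen, can supply about 1 mM base. Ordinary PBS has only around 2 mM of the acidic phosphate form to neutralize it, and phosphate moves through pHEMA much more slowly than oxygen does. Stirring cannot reach beneath 600 µm of gel, and a 100-second rest is short beside the hours phosphate may need to cross it. The platinum could therefore spend much of its four hours of total operation in distinctly alkaline surroundings.

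That matters because pHEMA commonly contains some methacrylic acid, and alkali can ionize those groups and, if strong enough, create more. Gel that swells or lifts from the electrode lets oxygen arrive more easily. The current would then creep upward at constant oxygen, and a sound film could appear to fail. Three fresh sensors would agree because all three receive the same treatment. I cannot tell whether this drift would reach 50%, but nothing in the run separates it from permeation.

I would hold the foil order for one more day of testing. Run the identical pulse schedule on fresh sensors in air-saturated cells closed with glass in place of the film. If those traces stay flat, the film has failed and you should switch. If they climb too, judge the film with an independent oxygen measurement, such as an optical probe, before paying for a laminate you may not need.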